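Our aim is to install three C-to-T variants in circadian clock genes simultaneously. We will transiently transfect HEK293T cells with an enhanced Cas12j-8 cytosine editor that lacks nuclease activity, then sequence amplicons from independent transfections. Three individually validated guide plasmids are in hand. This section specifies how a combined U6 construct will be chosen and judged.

A quick success with a tRNA-separated construct could wrongly be credited to the tRNAs, on the grounds that Cas12j needs RuvC to process guides in vitro. In HEK293T cells, three spacers separated only by repeats already perform about as well as individual guides, and a 3′ HDV ribozyme appears dispensable. We will therefore first build three consecutive repeat-spacer units followed by a terminator.

The five conditions will be this array, each of the three guides alone, and their mixture. Editor DNA and total guide DNA will be fixed. For each target cytosine, we will report array editing divided by control editing, with replicate variation.

Agreement with the mixture will lead us to adopt the array. A deficit shared by both will prompt checks of guide dose and competition for editor. A deficit unique to the array will prompt exploratory changes to spacer order or the 3′ end, followed by internal processing elements.

Prior evidence is sparse, so these controls will govern the decision. Editing will not be interpreted as proof that the protein processes RNA.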